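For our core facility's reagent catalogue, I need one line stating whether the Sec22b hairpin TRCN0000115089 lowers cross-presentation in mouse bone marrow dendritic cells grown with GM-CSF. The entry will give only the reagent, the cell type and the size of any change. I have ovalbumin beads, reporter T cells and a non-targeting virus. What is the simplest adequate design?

Compare the hairpin with the non-targeting virus in parallel, using independent cultures with matched viable cell numbers and bead doses, and confirm knockdown. Extra work is needed when a defect is attributed to delivery from the endoplasmic reticulum, because this hairpin also nearly eliminates IRAP and syntaxin 6 storage endosome staining in these cells, and IRAP loss alone impairs cross-presentation. Your entry names no route, so the comparison supports it whichever compartment is responsible. Run the assay as planned and list the measured change as the hairpin's effect.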